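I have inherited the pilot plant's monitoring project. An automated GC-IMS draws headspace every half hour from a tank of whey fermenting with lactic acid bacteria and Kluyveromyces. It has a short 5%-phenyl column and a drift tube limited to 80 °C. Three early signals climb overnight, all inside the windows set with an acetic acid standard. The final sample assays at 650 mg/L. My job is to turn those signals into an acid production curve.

A rising trace doesn't establish identity, because ethyl acetate and diacetyl may be accumulating too. On this phase the ester can supply two apparent acid signals and diacetyl a third. The assay doesn't settle it either, since IMS can miss the acid at roughly 700 mg/L.

Other instruments separate these compounds, so I must find out what ours does. I'll feed acetic acid, ethyl acetate and diacetyl individually through the sampling line, then ethanol to map its tail.

The deciding test is whether acid in whey produces a response. I'll take an early sample, before much yeast growth, and spike it to at least 650 mg/L. I'll adjust it and an unspiked portion to the final tank pH, because pH controls how much acid enters the headspace.

If the signals neither appear nor grow, the curve must come from assays of timed samples. Only signals matching my aroma standards get new, tentative names.

If diacetyl overlaps the acid, drift temperatures near 120 °C could help, but our unit can't reach them. I would fit a polar column, repeat the standards and confirm separation in ethanol-rich whey.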